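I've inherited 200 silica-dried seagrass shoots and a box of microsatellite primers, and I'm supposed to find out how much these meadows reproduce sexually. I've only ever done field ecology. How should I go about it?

The usual approach is to genotype each shoot and count the distinct genetic individuals. Many different genotypes imply recruitment from seed, while a few repeated ones imply mostly clonal spread.

First, find the collection records and confirm which species the primers were designed for. Spacing strongly affects the result, so you ideally want about 30 similarly spaced shoots per meadow. Then borrow a bench and some supervision from a molecular lab, or get a quote from a genotyping service, which is often easier for a one-off.

Start with 16 shoots from across the meadows. Extract 10 to 20 mg of clean leaf base with a plant DNA kit, test the primers, and dilute the DNA tenfold if PCR fails. Capillary sizing needs fluorescent labels, so check whether your primers have them. Choose around 10 variable, clearly readable markers, then run everything with blanks, repeating 10% from fresh extractions to measure error.

In the R packages poppr or RClone, check that your markers distinguish individuals, merge genotypes differing only by likely errors, and use Psex to test whether matches could arise by chance. Report clonal richness per meadow as (G − 1)/(N − 1), for G individuals among N shoots.

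This reflects successful recruitment over many years, so add flowering and seed bank counts if you need current reproductive effort.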